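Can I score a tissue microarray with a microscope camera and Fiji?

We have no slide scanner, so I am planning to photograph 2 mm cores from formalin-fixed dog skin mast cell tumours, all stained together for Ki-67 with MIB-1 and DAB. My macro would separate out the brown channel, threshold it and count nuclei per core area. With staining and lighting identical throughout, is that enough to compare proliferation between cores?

Each core is a punch through a mixture of mast cells, leukocytes and stroma, and all of them go through the stain. Some reactive stromal cells label, and granulocytes are typically pale brown or unstained. Your macro will count the stained ones just as scanner software would, so even with uniform conditions your densities may overstate proliferation.

Mask out ulceration, adnexa, larger vessels and lymphoid follicles. Have the macro save each nucleus's central DAB intensity, and set weak, moderate and strong bands for your camera. Then take a few inflamed cores to the microscope and identify about 100 of the counted nuclei.

Your macro can stay as it is if nearly all are tumour cells. If a good share are something else, but few in the strong band are, the first thing to try is an extra column for strong nuclei per mm². If the strong band is mixed too, or the cells defy identification, try KIT with Ki-67.

Short of a mast-cell-only count, tag cores as unreliable when they have abundant reactive stroma or more than one inflammatory cell per ten tumour cells.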